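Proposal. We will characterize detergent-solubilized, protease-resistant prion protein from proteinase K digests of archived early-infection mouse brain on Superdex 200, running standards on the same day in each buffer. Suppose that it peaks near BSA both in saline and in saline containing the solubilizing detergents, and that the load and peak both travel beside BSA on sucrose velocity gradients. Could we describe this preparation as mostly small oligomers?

Review. Calibration drift can be dismissed, since the standards run on the same day.

A late peak from a sticky, solubilized sample can reflect retention as well as size. Large late-disease prions can appear near BSA, apparently because they adhere to the packing until the sample's micelles reach them. Laboratories differ on this, which is why each preparation should be checked.

Your supposed result already contains that check. Retention of this kind should change when detergent is present throughout, and it cannot make a large particle sediment slowly in a tube with no matrix. Small oligomers are also plausible this early in infection.

Use the ordinary calibration and draw the conclusion as proposed. Report mostly small oligomers, with their approximate mass, tissue source, disease stage and the standards used.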